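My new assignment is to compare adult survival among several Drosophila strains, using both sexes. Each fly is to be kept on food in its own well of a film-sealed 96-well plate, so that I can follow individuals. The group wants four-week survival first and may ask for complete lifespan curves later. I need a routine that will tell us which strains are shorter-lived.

I should move all the flies to fresh plates every 2–3 days unless I know they can manage a week. Weekly changes are tempting with so many wells, but at 25°C and 60% humidity they leave fewer Oregon-R and Canton-S males alive at four weeks. I could call a strain short-lived when I was really seeing its response to the housing. Both sexes of w1118 do well on weekly changes, but that does not vouch for my other stocks, including wild-type females.

Using 48- or 24-well plates would not solve it. Condensation is one suspect, and spoiled or dried food is another, but neither has been shown to be responsible. A transfer replaces food, walls and film at once, so I get the benefit without having to identify the cause.

1. I will put 170 µL of food in each well, which is a serviceable amount, and aspirate the flies in awake through a cross cut in the film.
2. I will transfer all groups on the same days. The most sensitive strain sets the pace, because separate routines would mix up strain with handling.
3. Before cutting back on transfers, I will run each strain and sex for four weeks on both schedules, with two or more plates per schedule and matching count days. I will use our own food, film and incubator for this.
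4. If survival is about equally high throughout, I can use weekly changes in later four-week assays. If the weekly plates do worse, the frequent changes stay.
5. For complete lifespans, I will add ordinary vials, because I cannot take it for granted that even well-tended plates match them. If the plates fall short, I will use vials.

For this first run, I am reserving Monday, Wednesday and Friday mornings for transfers.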